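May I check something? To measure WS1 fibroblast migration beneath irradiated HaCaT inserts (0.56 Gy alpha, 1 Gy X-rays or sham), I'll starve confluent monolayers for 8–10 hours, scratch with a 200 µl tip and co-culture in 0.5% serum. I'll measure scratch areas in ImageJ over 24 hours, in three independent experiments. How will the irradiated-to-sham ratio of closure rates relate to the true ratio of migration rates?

The closure ratio should track the true migration ratio closely, within your experimental scatter.

The thing I'd consider is cell division, since it can help fill a scratch and signals from irradiated keratinocytes might slow it. To distort the ratio, though, division would have to account for a sizeable share of closure. Your fibroblasts start out contact-inhibited, are starved for 8 to 10 hours, and then stay in 0.5% serum. They normally take roughly a day or more to double even in full medium, and quiescent cells stimulated by wounding or HaCaT factors would need most of your 24 hours just to reach mitosis. Meanwhile, cells crawling at roughly 10 to 20 µm per hour can advance a few hundred micrometres from each edge. Movement will dominate, and a change in the small contribution from division would barely shift the result.

So if the area closes at 0.7 times the sham rate while the gaps are still open, I would read that as migration being about 30% slower, for either radiation type.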